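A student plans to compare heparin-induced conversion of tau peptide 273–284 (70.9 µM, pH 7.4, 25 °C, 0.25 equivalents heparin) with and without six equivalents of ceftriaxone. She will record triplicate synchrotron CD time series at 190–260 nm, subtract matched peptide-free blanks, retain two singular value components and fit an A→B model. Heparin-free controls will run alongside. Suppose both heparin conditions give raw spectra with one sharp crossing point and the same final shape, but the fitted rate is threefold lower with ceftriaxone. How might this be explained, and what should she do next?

Keeping only two components could hide an intermediate, but the sharp crossing appears in the raw spectra, so the truncation cannot have created it. An intermediate abundant enough to distort the rate threefold would normally blur that point. One that resembles either end state could escape notice, but would not erase the slowing.

Ceftriaxone is also chiral and absorbs strongly, at about 425 µM here. However, matched blanks remove its own CD, and constant absorbance mainly adds noise without stretching the time course. The preserved crossing and final shape argue against serious optical distortion.

The likeliest explanation is that ceftriaxone really slows the same overall conversion, presumably towards β structure, without changing the final conformation. As a dianion, it could bind the lysine-rich peptide and compete with heparin, or it could hinder nucleation or growth directly. She should next vary ceftriaxone and heparin concentrations, alongside a salt control of matched ionic strength. Relief by modestly more heparin would favour competition, bearing in mind that excess heparin can itself inhibit assembly. The heparin-free spectra will show whether the drug alters the starting conformation, while sedimentation and electron microscopy will show whether fibril yield or form changes.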